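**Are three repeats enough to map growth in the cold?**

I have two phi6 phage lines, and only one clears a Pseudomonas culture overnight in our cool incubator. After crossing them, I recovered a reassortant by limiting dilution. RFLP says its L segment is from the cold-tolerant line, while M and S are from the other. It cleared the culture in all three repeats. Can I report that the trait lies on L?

Not yet, because all three repeats depend on what is in one tube. Dilution sometimes delivers multiple particles, and uneven amplification or faint bands can hide a second version of M or S. Overnight clearing is especially vulnerable, since a rare cold-tolerant phage can multiply until it produces the whole effect.

Send the lysate you tested for sequencing of all three segments, together with your own parental stocks. Examine the chromatograms wherever the parents differ. Paired peaks at several positions on a segment indicate a mixture. Also record departures from the parental sequences, as a mutation could explain the growth.

Sanger sequencing usually needs a minority of about a fifth, so clean traces cannot settle an assay involving regrowth. Plaque-purify at the normal temperature, then type several subclones and test each in the cold. If they disagree, suspect a mixed original. If they agree, a shared mutation remains possible, so add reassortants from a separate cross and the opposite segment combination.

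Nobody can give you a dependable mixture rate for your system. Report L as responsible when verified clones keep showing the association.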